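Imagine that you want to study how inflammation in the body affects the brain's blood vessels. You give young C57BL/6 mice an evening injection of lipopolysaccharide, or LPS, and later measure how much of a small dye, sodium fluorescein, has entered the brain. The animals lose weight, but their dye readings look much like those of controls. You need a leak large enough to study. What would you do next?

Many of you will want to inject more. But the whole animal experiences that dose, and it has to survive until you measure. A single 3 mg/kg injection may scarcely open the barrier, while 5 mg/kg can already kill. You cannot count on finding a good dose between them.

So go lower, and go twice. Give 2 mg/kg intraperitoneally at ZT13, which means one hour into darkness on a twelve-hour light, twelve-hour dark cycle. Do it again the next evening, watching weight and humane endpoints. Twenty-four hours later, inject the dye, allow forty-five minutes, then collect serum and perfuse under anesthesia. Express the dye in the brain relative to that in serum. You can get a steady leak this way while losing hardly any animals.

Why does it work? The leak accompanies lingering brain inflammation, but the reason a second dose helps remains untested. The evidence is also narrow, and laboratories do not all agree. Your first job is therefore a small pilot asking whether your mice survive and whether they clearly differ from vehicle controls.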